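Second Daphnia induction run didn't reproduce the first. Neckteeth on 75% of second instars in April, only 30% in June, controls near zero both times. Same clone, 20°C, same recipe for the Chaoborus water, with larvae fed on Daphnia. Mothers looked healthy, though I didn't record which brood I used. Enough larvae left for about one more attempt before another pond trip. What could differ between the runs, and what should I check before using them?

I'd suspect weaker kairomone first. The same recipe yields less if the larvae are smaller, eating less or nearing pupation, all plausible by June. Next is exposure timing, since sensitivity begins in the late embryo and exposure after release induces less. Brood and maternal food come third.

Before using the larvae, check for pupation, count how many Daphnia they eat overnight, and compare your notes on when exposure began and how the water was stored.

Then make one batch from actively feeding larvae and freeze it in aliquots. Expose mothers carrying their third brood, renewing daily, at full and half strength alongside controls. Include any frozen April water, which would test potency directly. If induction is still low but rises with dose, collect more larvae and use more per liter.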